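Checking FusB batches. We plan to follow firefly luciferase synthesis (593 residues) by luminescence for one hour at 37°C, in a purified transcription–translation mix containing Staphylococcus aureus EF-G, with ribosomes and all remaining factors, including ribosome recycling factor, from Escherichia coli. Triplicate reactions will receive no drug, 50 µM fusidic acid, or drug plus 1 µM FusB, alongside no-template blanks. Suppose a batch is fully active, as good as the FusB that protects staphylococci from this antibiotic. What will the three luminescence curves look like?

Without drug, luminescence should rise after a lag of several minutes, then climb steadily, perhaps levelling off late. With fusidic acid it should stay much lower, near the blanks. Adding active FusB should restore a clearly rising curve, though possibly below the drug-free one.

The species mismatch would matter if S. aureus EF-G could not drive E. coli ribosomes, but their contacts are highly conserved, and any loss of efficiency in elongation or recycling is shared by all three conditions. Fusidic acid traps EF-G on the ribosome, and FusB releases it by binding EF-G itself. The partner that must be staphylococcal therefore is, so rescue should be readily visible.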